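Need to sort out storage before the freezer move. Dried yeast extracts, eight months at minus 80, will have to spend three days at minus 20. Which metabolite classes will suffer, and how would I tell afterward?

Most of the extract will be fine. Three days at minus 20 is a small stress for samples that are properly dry and sealed, and condensation during the move is a bigger risk than the temperature.

Any losses are most likely in these classes:

- Reduced cofactors and thiols, including NADH, NADPH, glutathione and cysteine, are the most vulnerable, although drying and eight months of storage may already have altered them.
- Acyl-CoAs, nucleoside triphosphates and labile sugar phosphates can hydrolyze if moisture is present.
- Reduced folates, S-adenosylmethionine and keto acids such as oxaloacetate are unstable in general.
- Ergosterol and polyunsaturated lipids can oxidize slowly, though baker's yeast makes essentially no polyunsaturated fatty acids.

Most amino acids, sugars such as trehalose, and stable organic acids such as citrate and succinate should hold up well.

Pack the tightly capped tubes in sealed bags with desiccant, protected from light and under nitrogen or argon if you have it. Move them on dry ice and use a manual-defrost freezer, since frost-free models warm periodically. Keep all experimental groups together so that they share the same exposure, and let tubes reach room temperature before opening. If redox cofactors or CoAs are your main readout, keep the whole set on dry ice instead, topping it up daily, or borrow minus 80 space.

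The best check has to be arranged beforehand. Take six to ten identical dried QC aliquots, keep half at minus 80 or on dry ice, and send half with the samples. Run them interleaved in one batch and compare ATP to AMP, reduced to oxidized glutathione, NADH to NAD and methionine sulfoxide to methionine. I'd flag consistent shifts above about 20% that also exceed the replicate scatter.

If you have no spare aliquots, make some now from a fresh culture. Comparing against an old run is a weaker fallback, because instrument drift and the earlier storage will be mixed in with any effect of the move.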